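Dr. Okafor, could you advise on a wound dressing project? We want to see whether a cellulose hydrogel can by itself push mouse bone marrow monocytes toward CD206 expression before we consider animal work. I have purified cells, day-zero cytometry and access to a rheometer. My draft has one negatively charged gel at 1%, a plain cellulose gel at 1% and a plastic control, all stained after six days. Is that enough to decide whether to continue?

Add a phosphorylated gel and make it your lead candidate. Your charged material is probably carboxylated, and a weak response to it could make you abandon cellulose needlessly. In human monocytes, the identity of the anion has a large effect: phosphate induces CD206 in a clear majority, carboxylate in under half, and sulfate barely exceeds plain fibrils. That knowledge is preliminary and may not transfer to mice, so your experiment must establish it.

Use the phosphate version at 0.5% w/v. Keep added liquid minimal by working one measure of tenfold PBS into 19 of autoclaved gel, then one measure of concentrated cells into 20 of the salted gel. Overlay with medium and top up on day three.

Drop the uniform 1% design. Adjust the other gels until their storage moduli at 37°C match, and keep substitution similar among the charged ones. Include an M-CSF/IL-4 control from each mouse, and measure day-six survival directly. Assay IL-1β as well, because it can rise alongside CD206, and the marker alone does not show a healing phenotype.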